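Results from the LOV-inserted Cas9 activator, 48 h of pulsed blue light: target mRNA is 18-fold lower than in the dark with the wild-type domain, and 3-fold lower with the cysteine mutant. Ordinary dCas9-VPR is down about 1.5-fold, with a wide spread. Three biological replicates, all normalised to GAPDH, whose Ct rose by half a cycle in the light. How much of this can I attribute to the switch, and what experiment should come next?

About sixfold is reasonably attributable to the switch, and possibly more: the 18-fold drop divided by the threefold drop in the cysteine mutant, assuming similar expression and dark activity. Calculate that contrast for each replicate on the Ct scale, where it is about 2.6 cycles, and put a confidence interval on it.

The remaining threefold has a few possible sources:

- General light stress or heating is likeliest to explain part of it, given the dCas9-VPR result and the GAPDH shift.
- The mutant may still switch over 48 hours, since cysteine-free LOV domains can signal through flavin photoreduction. That would make sixfold an underestimate. They can also generate reactive oxygen.
- Noise could account for the gap between threefold and 1.5-fold, so I wouldn't interpret that yet.

The GAPDH shift is about 1.4-fold. If it reflects lower RNA input, normalisation has dealt with it. If GAPDH itself fell, you are understating the drops. Either way, it cancels from the sixfold estimate if it is similar across constructs.

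Next I'd run a light dose series with all three constructs:

- If your domain is AsLOV2, add Q513L, which disrupts the relay from flavin to the Jα helix and can be a tighter dark-state control over long exposures. It may not lock every fusion, so check that it matches wild type in the dark and responds to light no more than dCas9-VPR does.
- Use darkness and your current dose, plus a third and a tenth of it. Reduce the duty cycle or intensity, keeping gaps shorter than the domain's recovery time, roughly a minute for AsLOV2.
- Harvest at 24 and 48 hours, with at least four biological replicates and matched dark plates.
- Include a non-targeting guide in light and dark, to show basal expression and whether light affects the gene directly.
- Use equal RNA input and two more reference genes, such as TBP and RPLP0, and check viability, medium temperature and activator protein levels.

You want a dose at which wild type still drops strongly while dCas9-VPR and Q513L stay flat. If the cysteine mutant still drops there, suspect residual switching. If everything responds even at low doses, try medium without HEPES and with less riboflavin, which reduces phototoxicity. If only dCas9-VPR stays flat, add a lit-state mimic such as I539E in AsLOV2, which should lower the target without any light, though perhaps only partly.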